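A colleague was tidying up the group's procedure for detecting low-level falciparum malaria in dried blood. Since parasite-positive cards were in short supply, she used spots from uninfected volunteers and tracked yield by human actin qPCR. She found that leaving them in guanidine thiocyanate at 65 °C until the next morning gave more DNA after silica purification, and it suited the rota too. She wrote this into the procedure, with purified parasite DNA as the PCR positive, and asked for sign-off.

The revision should not be approved, because it was optimised on the wrong DNA. Human and parasite DNA respond differently to this treatment. An overnight incubation can improve actin while reducing scarce parasite DNA by thirtyfold or more, enough to put it below detection. Her volunteers' spots could not reveal that, and neither could purified DNA added at the PCR stage. In service, the procedure could issue false negatives with every control passing.

I would ask for these changes.

1. Restore shaking at 65 °C for one hour for short qPCR targets, or two hours when the roughly 2 kb kelch13 product is needed.
2. Specify the buffer fully as 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.0–6.5. Actin is also a poor guide to errors in alcohol content or pH.
3. Require binding, washing and elution directly after lysis. Late arrivals can wait dry until morning, which solves the rota problem.
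4. Dilute a little positive blood into negative blood at about 2,000 parasites/mL and spot it. A small amount will supply many controls.
5. Put one such spot and a blank through every extraction. A failed positive invalidates that batch's negatives regardless of actin.
6. Assess future revisions against the short lysis with a minimum of three weak spots per condition and duplicate wells. For an efficient PCR, the yield ratio is near 2^(reference parasite Ct − revised parasite Ct), so a two-cycle delay leaves about a quarter. Confirm any apparent gain in the assay that will actually be used.

She should know that the evidence is limited to cultured parasites in one laboratory, and does not cover heavy infections or proteinase K digestion. The onset of the loss is also uncertain, so even a four-hour compromise would need the check in step 6.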